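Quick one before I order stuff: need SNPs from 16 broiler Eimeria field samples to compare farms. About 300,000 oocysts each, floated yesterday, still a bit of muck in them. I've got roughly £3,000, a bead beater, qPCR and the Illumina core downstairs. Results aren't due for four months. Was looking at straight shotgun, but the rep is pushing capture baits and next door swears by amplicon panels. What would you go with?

I'd go with shotgun, after sporulating, ageing and bleaching the oocysts. The genomes are only around 50 Mb, and 300,000 sporulated oocysts should give you tens of nanograms, which is enough.

1. Wash off the salt today and sporulate in 2% potassium dichromate at 28°C, with aeration, for two to three days to increase the DNA per oocyst.
2. Keep them agitated in dichromate at about 21°C until week five. Fresh preps can give very few parasite reads, probably because host and bacterial DNA takes weeks to decay. The best timing is uncertain, but bleach alone may not be enough.
3. Wash out the dichromate, treat with 10% household bleach for ten minutes on ice to remove outside DNA, then rinse, refloat and wash well.
4. Bead beat in short bursts until most sporocysts are broken, extract, and quantify by Qubit. Much over 150 ng suggests foreign DNA.
5. Run species qPCR, since broiler samples are usually mixed.
6. Make low-input libraries and skim sequence them. If reads are mostly Eimeria, take each to 5 to 8 Gb of 150 bp paired reads. That should fit £3,000, but get the core's quote first.

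Map to all the chicken Eimeria references together and compare farms by allele frequencies within species, since each sample is a population.

Capture is only worth the cost if the skim shows less than roughly 10 to 20% parasite, and you can use the same libraries. Amplicons win for hundreds of samples at known SNPs. Try two samples through the cleanup first, counting oocysts at each step, as washes are where you'll lose them.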